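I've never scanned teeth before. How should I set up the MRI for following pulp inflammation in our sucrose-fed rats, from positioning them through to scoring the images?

Use a 10 to 20 mm surface coil against the cheek over the molars, ideally at 7T or above. Position the rat prone with a bite bar under 1.5 to 2% isoflurane, with warming and respiratory monitoring.

Align slices with the molar row. Start with fat-suppressed T2-weighted fast spin echo, TR 2500 ms, effective TE 35 ms, 100 µm in plane and 0.4 mm slices. Add a T2 map for comparisons between sessions. Scan fortnightly alongside age-matched controls on normal chow, ideally from baseline.

Score blind, recording coronal pulp T2, signal relative to masseter and the extent of bright and dark areas. Healthy pulp horns in young rats are usually bright, so don't score that alone as pulpitis. Advancing inflammation tends to widen the bright area without raising peak signal. A dark zone at an exposure suggests severe inflammation or necrosis. The pulp spans few voxels and this scoring isn't validated, so confirm with histology, especially for early pulpitis.

Practice on a cadaver first, and clear food and bedding from the mouth to reduce artifacts.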